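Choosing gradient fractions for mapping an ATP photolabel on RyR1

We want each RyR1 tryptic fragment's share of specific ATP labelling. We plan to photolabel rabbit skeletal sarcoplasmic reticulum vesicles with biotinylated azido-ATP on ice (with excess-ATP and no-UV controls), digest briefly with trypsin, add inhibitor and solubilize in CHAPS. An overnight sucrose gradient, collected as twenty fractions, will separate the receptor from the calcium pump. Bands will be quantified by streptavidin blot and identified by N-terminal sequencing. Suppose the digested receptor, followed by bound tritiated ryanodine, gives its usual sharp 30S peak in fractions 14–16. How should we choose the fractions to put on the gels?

It depends on whether the ryanodine peak accounts for everything you want to count. A fragment's share needs all the specific receptor label in its denominator, whereas tritiated ryanodine only tells you where assemblies with a working binding site went.

Trypsin-nicked RyR1 generally holds together well in CHAPS, but consider how much could leave unnoticed. Losing 40 kDa from every 565 kDa subunit removes about 7% of the mass. Sedimentation scales roughly with mass to the two-thirds power, so the particle slows by about 5%, less than one fraction at position 15. The peak could look sharp and normal while a piece carrying much of your biotin sits near the top of the tube. That is only a risk, but it would distort every share you report.

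Pump contamination of the peak worries me less. The pump is far more abundant and also binds ATP, but at 110 kDa it sediments well behind the receptor, and sequencing should expose any aggregated carryover. Endogenous biotinylated proteins will appear in your no-UV control, and nonspecific labelling will persist with excess ATP. Loss of the probe overnight is also unlikely to matter much, since it is covalently attached and kept cold. Trimming the peak's shoulders costs yield without changing proportions, provided they contain the same complex.

The awkward part is that a released receptor fragment would land among pump fragments whose labelling is also blocked by ATP. Competition alone cannot assign a band up there, so it would need sequencing or a region-specific RyR1 antibody.

I would run equal volumes of all twenty fractions, plus the resuspended pellet, on streptavidin blots once, alongside the matching controls, and choose fractions by where the specific biotin signal lies. Identify any competable light bands before excluding them. If none belongs to RyR1, pool 14–16 from then on. I think that is the likelier outcome, but the ryanodine profile cannot establish it, and finding out costs only a few gels.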